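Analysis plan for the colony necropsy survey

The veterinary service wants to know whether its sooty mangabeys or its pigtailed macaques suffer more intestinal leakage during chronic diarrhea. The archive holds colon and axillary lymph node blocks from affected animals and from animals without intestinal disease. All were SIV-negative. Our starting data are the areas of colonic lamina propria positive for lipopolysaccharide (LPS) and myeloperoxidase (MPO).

Each case will be expressed as its difference from the mean of unaffected animals of the same species, judged against their spread. Leakage will require an increase accompanied by gaps in epithelial claudin-3 staining and LPS in the axillary node.

Raw areas cannot rank species. Healthy African green monkeys, for example, exceed healthy rhesus macaques on both markers and match some with chronic SIV, yet have continuous epithelium and nearly clean nodes. We cannot assume that mangabeys share that pattern, so both of our baselines will be measured directly.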